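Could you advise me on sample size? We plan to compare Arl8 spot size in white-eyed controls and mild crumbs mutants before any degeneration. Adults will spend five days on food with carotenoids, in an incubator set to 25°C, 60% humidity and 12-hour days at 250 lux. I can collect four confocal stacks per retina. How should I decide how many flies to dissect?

Any such calculation assumes that your conditions bring out the difference, and yours may stimulate the process too weakly, although the minimum effective brightness is unknown. When a fault appears only under demand, low demand shrinks the effect, and replication cannot recover an effect that never develops.

This crumbs defect depends on light, probably because rhodopsin turnover burdens the lysosomes. At 250 lux you could dissect a great many flies and obtain a precise, misleading estimate near zero. Even the normal Arl8 pattern in controls is reliable only with bright days.

So change the lighting before fixing the numbers. Run a five-day pilot with 12 hours at 2,100–2,500 lux at the vials and fully dark nights, a schedule that leaves this mutant's retina intact for ten days. Dissect both genotypes about six hours after lights-on. Controls should show Arl8 rows near the rhabdomere bases, and if they have no rows and few clusters, suspect that the light is still too weak.

Average spot size per stack and divide by that experiment's control mean. Your four stacks are not independent, so combine them into one value per fly, and calculate your sample size from the variation between flies in this bright pilot.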